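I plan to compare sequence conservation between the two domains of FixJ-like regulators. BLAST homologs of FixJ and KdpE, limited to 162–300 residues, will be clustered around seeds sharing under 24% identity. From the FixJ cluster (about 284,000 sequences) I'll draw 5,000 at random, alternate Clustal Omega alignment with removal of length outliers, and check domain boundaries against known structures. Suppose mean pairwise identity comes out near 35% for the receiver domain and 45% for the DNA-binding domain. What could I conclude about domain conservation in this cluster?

My first thought is whether 5,000 sequences, under 2% of the cluster, can speak for 284,000. The precision of a random sample depends on its size rather than the fraction drawn. If sequences differ in their average identity to the rest by roughly five to ten percentage points, the uncertainty in each overall mean is only a few tenths of a point. Rare subfamilies might be missed, but they barely affect the mean, so another draw would not erase a ten-point gap.

Next I wonder whether the processing could create that gap. BLAST and clustering select for resemblance to FixJ, and removing length outliers discards some unusual members, so both identities may be higher than in the wider family. However, both domains come from the same retained proteins, and the receiver supplies most of the residues on which overall similarity is judged. I see no strong reason for that selection to favour the DNA-binding domain by ten points.

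Could the boundaries do it instead? To dilute a receiver of about 120 residues from 45% to 35%, I would need to include roughly 50 residues of linker at 10% identity. Checking against known structures should expose an error that large, and domains at these identities generally align well enough for this comparison.

I would conclude that the DNA-binding domain is more conserved in sequence than the receiver domain within this length-filtered FixJ cluster, by about ten percentage points on average. That is consistent with stronger constraint on the DNA-binding domain, although identity alone does not establish the cause, give a ratio of evolutionary rates, or extend the finding to other regulator families.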